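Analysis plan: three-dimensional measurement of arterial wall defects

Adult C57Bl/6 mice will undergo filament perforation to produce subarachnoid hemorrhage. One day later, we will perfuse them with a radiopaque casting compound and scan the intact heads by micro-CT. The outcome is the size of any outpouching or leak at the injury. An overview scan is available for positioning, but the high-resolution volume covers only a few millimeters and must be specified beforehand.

The volume will begin at the carotid canal and cover the whole intracranial internal carotid artery and the origins of both terminal branches, using overlapping scans if necessary. Readers will search from the canal outward. In this strain, filaments usually appear to perforate proximally, where the artery bends sharply on entering the skull, so a scan confined to the bifurcation could miss most injuries. The site varies between animals and probably with strain or filament size. Because evidence is limited, we will first trace filaments left in place in freshly euthanized pilots.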